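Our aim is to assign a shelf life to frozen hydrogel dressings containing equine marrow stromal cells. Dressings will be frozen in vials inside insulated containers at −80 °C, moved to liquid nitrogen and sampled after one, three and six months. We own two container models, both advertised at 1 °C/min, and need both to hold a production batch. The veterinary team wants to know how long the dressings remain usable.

Shelf life is commonly judged by next-day viability, which can pass cells that subsequently secrete poorly, fail to multiply or die. We will therefore assess VEGF release, total cells and dead fraction one and four days after thawing, against the batch's unfrozen baseline.

Freezing injury could also be mistaken for ageing, as equally rated containers can differ about threefold in cooling time. Before production, we will record dummy-vial temperatures through four loaded runs per model. Each must cross from −10 to −40 °C in approximately 30 minutes, or be modified and retested.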